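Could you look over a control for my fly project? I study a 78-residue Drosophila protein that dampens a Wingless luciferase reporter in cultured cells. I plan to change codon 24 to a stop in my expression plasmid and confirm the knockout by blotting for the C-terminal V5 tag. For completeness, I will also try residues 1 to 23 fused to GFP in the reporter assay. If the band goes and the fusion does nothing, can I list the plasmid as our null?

A blank lane arises whenever ribosomes stop before reaching the tag, regardless of what the plasmid can still do. With plasmid-expressed Puumala virus NSs, a stop at codon 21 erases the tagged bands but leaves reporter inhibition at full strength, probably through the remaining peptide. A tagged copy of that peptide is inactive, so both of your checks would miss the activity. Your fly protein might behave differently, and a direct test will tell you.

Keep the codon 24 plasmid exactly as designed, with its downstream sequence and nothing joined to its peptide. Make a sister plasmid with a stop at codon 2, and blot it for shorter products from downstream starts. Once it is clean, run both beside wild type and empty vector in one Wingless assay, then repeat with independent transfections.

If the codon 24 plasmid dampens the reporter more than its sister does, call it an active truncation, whatever the GFP fusion does. List it as your null for Wingless inhibition only if the two behave alike.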